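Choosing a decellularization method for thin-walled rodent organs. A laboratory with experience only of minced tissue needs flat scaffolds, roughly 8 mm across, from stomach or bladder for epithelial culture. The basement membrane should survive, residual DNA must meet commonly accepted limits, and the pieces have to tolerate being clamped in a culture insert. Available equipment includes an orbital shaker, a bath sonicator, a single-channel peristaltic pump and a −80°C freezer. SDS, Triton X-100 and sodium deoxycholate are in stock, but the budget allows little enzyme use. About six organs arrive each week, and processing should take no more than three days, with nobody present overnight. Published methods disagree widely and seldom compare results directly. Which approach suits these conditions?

Open the organs flat and shake them in sodium deoxycholate, followed by one small DNase step. These walls are thin enough to make perfusion unnecessary, and SDS and sonication pose more risk to the basement membrane. Start with bladder, which is more uniform than stomach.

On day one, pin each sheet to silicone, mucosa up and unstretched. Shake at about 80 rpm in hypotonic 10 mM Tris with 5 mM EDTA, pH 8, for 2 hours, then in 20 mL of 1% deoxycholate for 4 hours at room temperature. Rinse well before leaving in PBS with antibiotics overnight, because deoxycholate can gel when cold or acidic.

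On day two, give each sheet 1 to 2 mL of DNase I at 50 U/mL with magnesium and calcium for 3 hours at 37°C, then wash overnight. On day three, disinfect in 0.1% peracetic acid for 1 to 2 hours and rinse in sterile PBS. Punch the discs last, allowing a rim for clamping. Expect one or two per rat bladder.

Use the first batch to check for DNA below 50 ng per mg dry weight, fragments under 200 bp, no nuclei, continuous laminin staining and survival in the clamp. If DNA stays high, add an initial freeze and thaw and try 2% deoxycholate. Reserve 0.1% SDS for stomach that still won't clear.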